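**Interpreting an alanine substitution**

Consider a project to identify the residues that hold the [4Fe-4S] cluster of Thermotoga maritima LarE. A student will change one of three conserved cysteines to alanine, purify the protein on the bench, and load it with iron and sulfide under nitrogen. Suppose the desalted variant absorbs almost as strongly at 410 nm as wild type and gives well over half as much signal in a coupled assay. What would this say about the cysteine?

Both readings would come from reconstituted protein, so they cannot exclude the cysteine as a ligand. LarE lacking any one of its three ligands shows near-normal absorbance after reconstitution and keeps about two-thirds of the assay signal. The treatment probably fills poorly occupied sites, although nonspecific iron-sulfur material could also absorb.

The spectral defect is visible earlier. Purify variant and wild type identically, with equal air exposure, and immediately compare A410/A280 at 100 μM protein. Losing one ligand roughly halves this ratio, though a low ratio alone does not prove ligation. Then reconstitute and desalt the proteins in parallel and repeat the spectra.

Keep the samples anoxic and assay them against a no-enzyme blank and serial dilutions of wild type, because the coupled signal is not proportional to enzyme amount.

Since this variant would be active, the student should keep the cysteine as a candidate, make the three pairwise doubles and the triple, and look for progressive loss of activity. The triple, checked for folding and for absorbance after reconstitution, is the candidate negative control.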